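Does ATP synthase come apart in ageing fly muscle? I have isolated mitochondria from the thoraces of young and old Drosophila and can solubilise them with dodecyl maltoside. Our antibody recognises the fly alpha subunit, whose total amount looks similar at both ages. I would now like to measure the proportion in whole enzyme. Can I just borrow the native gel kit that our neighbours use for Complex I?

Check whether the kit uses Coomassie G-250. That dye can itself release F1 from Fo, imitating the deterioration you are looking for, and changing detergent cannot rule this out.

Use high-resolution clear-native PAGE, with Coomassie-free samples and buffers. Supply charge with 0.05% sodium deoxycholate and 0.02% dodecyl maltoside at the cathode. After blotting, estimate assembly as the intact enzyme's share of all alpha-subunit signal.

Evidence for the artefact is qualitative, and your flies may be unaffected. Test a split extract on both gel types, treating dye-dependent F1 as suspect.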